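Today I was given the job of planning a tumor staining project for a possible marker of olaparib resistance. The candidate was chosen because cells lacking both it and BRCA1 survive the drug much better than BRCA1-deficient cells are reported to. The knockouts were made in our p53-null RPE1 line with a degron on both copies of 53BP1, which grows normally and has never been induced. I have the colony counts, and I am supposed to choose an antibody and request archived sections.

Before I spend patient tissue, I need to know that the candidate caused the resistance. Losing 53BP1 can itself protect BRCA1-deficient cells from olaparib, and an uninduced degron may already have depleted it. The parent could grow perfectly well regardless, so a shared tag is no safeguard.

I will first test the tagged BRCA1 single knockout and an untagged double knockout, then extend this to the parent, both singles and the double in each background. I will also compare 53BP1 levels at matched cell cycle stages, using an antibody that recognizes the native protein. The candidate's contribution is the double's surviving fraction minus the BRCA1 single's, calculated within each background across independent cultures.

If resistance persists without the tag, I will request the sections. If the tag supplies the resistance or is needed for it, I will hold the request and see whether restoring 53BP1 restores sensitivity. The candidate might still participate in repair, but these counts would not justify using it as a marker by itself.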